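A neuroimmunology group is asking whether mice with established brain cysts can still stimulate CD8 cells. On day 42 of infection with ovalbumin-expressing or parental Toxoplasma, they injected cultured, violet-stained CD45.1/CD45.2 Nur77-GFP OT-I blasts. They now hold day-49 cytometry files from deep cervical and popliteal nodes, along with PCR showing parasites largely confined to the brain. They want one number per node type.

Dye loss accumulates throughout the week, while GFP fades and may carry background from culture or infection. Thus GFP can coincide between groups whose dilution differs about fivefold. This is narrowly documented, so check both signals.

Let F be the percentage of congenically gated donors that are fully diluted. Parental infection gives background division, F = B. Ovalbumin infection gives F = B + A. Subtracting group means yields A, the deciding number, which should be reproducibly positive.

Subtracting popliteal from cervical values could cancel A entirely, because both can contain equally divided cells despite scarce peripheral parasite DNA.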